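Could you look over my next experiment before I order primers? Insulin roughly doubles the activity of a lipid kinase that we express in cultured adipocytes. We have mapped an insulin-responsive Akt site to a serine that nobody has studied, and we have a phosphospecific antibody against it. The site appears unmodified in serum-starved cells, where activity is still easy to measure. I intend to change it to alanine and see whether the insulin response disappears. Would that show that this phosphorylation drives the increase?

Order primers for glutamine as well as alanine, and choose between the mutants by their activity without insulin. Alanine sometimes disables an enzyme, and a disabled enzyme would give exactly the flat response you are hoping for. Ser-505 of phospholipase D1 is the cautionary case. Alanine there reportedly eliminates resting lipase activity, while the bulkier glutamine removes the site and keeps the enzyme working, making S505Q the useful mutant. One site cannot predict yours, so proceed as follows.

1. Assay starved cells carrying empty vector, wild type or each mutant, with expression matched by blot.
2. Divide mutant minus vector by wild type minus vector. If endogenous activity swamps the signal, silence it and use resistant constructs.
3. Commit to a mutant whose ratio is close to one, given your replicate spread, before viewing any insulin data. Alanine is fine if it passes. If both fail, neither can isolate the phosphate's role.
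4. Add insulin, and report absolute activities alongside fold changes.

An intact baseline with a lost response supports your hypothesis, as long as Akt is still activated and the mutant's phosphorylation falls.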